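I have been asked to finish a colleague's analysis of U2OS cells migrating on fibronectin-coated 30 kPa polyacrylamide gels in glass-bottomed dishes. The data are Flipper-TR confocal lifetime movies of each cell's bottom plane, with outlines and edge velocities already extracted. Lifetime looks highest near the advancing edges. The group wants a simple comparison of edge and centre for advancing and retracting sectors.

My first thought is whether adhesion alone could make these edges look tense. On glass or PDMS, adhered membrane reads about 0.25 ns below free membrane, and the free membrane rising at the outline adds a 1–2 µm rim regardless of actin. There I would have to look beyond the rim and compare with actin-arrested cells.

These cells, however, adhere to polyacrylamide and never touch the glass beneath it. The top-bottom difference is not evident on such gels between 0.1 and 50 kPa, so I have no adhesion rim to correct for. Stiffer gels still support lateral gradients, which makes the requested comparison reasonable.

I will go ahead with edge minus centre and keep the outermost membrane pixels. I will separate advancing from retracting sectors at ±0.2 µm/min, place the central reference at least 10 µm inward where size allows, and average within each cell before comparing classes. A larger difference at advancing edges would be consistent with protrusive tension. I will report it in nanoseconds, since we have no tension calibration for these cells.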